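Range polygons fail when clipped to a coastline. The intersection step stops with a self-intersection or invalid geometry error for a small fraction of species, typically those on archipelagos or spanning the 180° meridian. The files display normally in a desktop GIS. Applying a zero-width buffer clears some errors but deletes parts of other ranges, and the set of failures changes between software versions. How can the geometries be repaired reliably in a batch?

Replace the zero-width buffer, which can discard lobes of self-crossing polygons, with MakeValid, and handle the dateline first.

1. For ranges crossing 180°, unwrap longitudes to 0 to 360, repair, split at 180° and shift back.
2. Repair the other ranges and the coastline. Use the structure method (GEOS 3.10 or later), which merges overlapping island parts, and keep only polygons.
3. Recheck validity after any reprojection, then clip. If slivers still cause failures, snap both layers to a precision grid of about 1 m.
4. Log errors per species, and inspect any whose area changes by over 1% during repair. Rasterise and mask stubborn cases.

Pin your library versions. In R, also set sf_use_s2(FALSE) for this workflow, since spherical and planar validity rules differ, which may explain your shifting failures.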